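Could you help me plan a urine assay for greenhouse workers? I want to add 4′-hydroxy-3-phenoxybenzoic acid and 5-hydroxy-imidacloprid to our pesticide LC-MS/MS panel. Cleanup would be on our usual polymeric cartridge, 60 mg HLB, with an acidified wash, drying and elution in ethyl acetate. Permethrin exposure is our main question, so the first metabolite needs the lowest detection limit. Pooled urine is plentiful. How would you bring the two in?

Compare your HLB with 30 mg Bond Elut Plexa before running any worker's sample, and expect to need Plexa for your main question. Your protocol loses roughly 90% of the permethrin metabolite, so assuming it behaves like a well-recovered panel member would overstate recovery about tenfold. Plexa recovers it completely. However, Plexa loses most 5-hydroxy-imidacloprid, which HLB recovers completely.

1. Set out eight cartridges of each type. Use one for a reagent blank, one for unspiked pooled urine, and six for spiked samples from the same pool.

2. Make a spiking mix of both new compounds and the existing panel. Substitute a labeled analog for anything already in the urine.

3. For each sorbent, add the mix to three aliquots before loading, and load the other three without it.

4. Wash Plexa with 1 mL of 1% formic acid in 5% methanol, dry, and elute with 1 mL of ethyl acetate. Double both volumes for HLB to match its bed mass.

5. Add the same amount of mix to the three eluates still awaiting it. Then evaporate, reconstitute and inject everything alike.

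6. Calculate each recovery as 100 × mean pre-extraction spike area / mean post-extraction spike area. Both sets share the same matrix and evaporation, so this isolates extraction.

7. If neither cartridge serves the whole panel, as is likely with this pair, analyze the load effluent, the wash and a second elution with methanol. Analyte in the first two means poor retention. Analyte in the methanol makes a different eluent worth trying, with recovery measured again.

8. Compare post-extraction spikes with a solvent standard before fixing control levels. Ion suppression can hide most of even a fully recovered compound.

Unless that follow-up yields conditions that suit both metabolites, choose Plexa for the permethrin work, and extract a separate aliquot on HLB if you also need sensitive imidacloprid results.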